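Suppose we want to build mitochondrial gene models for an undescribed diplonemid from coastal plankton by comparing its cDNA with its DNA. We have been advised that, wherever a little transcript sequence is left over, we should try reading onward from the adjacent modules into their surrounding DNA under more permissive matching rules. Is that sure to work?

Inosine reads as G and uridine as T, so editing turns genomic A into cDNA G and C into T. Ordinary aligners penalise both, so an edited end can look like a missing module. Therefore accept those two pairings, plus appended Ts, in both flanks. Looser matching also admits accidents, so score many shuffled flanks identically.

Yes, this finds fits that ordinary alignment misses. It does so in *Hemistasia* cox1, though not for every gap. In your organism, test each gap, extend where the true flank clearly wins, and leave the others unassigned.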